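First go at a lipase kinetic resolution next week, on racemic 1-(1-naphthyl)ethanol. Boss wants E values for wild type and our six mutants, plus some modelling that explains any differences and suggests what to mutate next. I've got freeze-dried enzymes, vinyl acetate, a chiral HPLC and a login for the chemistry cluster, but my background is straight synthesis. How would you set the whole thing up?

Measure E first, then model the differences.

- Separate both racemic alcohol and acetate by HPLC.
- Shake 20 mM alcohol, three equivalents of vinyl acetate and 10 mg/mL enzyme in dry MTBE at 30 °C. Pilot wild type, then run duplicates and an enzyme-free blank.
- Sample over 24 hours, filtering immediately, and adjust loading to catch 20 to 50% conversion.
- Calculate conversion as c = ees/(ees + eep), using substrate and product ee, then E = ln[(1 − c)(1 − ees)]/ln[(1 − c)(1 + ees)]. Report anything above 200 as >200. Expect the R acetate.
- With a computational colleague, simulate both enantiomers' tetrahedral intermediates and compare catalytic hydrogen bonds. If that reproduces your ranking, mutate nearby residues to crowd the slow enantiomer.

Equilibrate all powders over saturated lithium chloride beforehand, because water activity affects E.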